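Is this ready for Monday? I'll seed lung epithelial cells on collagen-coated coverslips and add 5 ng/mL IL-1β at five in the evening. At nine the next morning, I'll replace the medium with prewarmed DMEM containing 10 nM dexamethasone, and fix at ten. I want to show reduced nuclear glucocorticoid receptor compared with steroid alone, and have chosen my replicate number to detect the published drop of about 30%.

It needs one change. You are taking an effect size from elsewhere while ending the treatment before the test starts. A published number holds for the conditions in every phase of its experiment, including the last. It is tempting to think that one hour can't undo sixteen, but how fast a response develops and how fast it subsides are separate properties.

At nine o'clock, your cells lose their IL-1β. By ten, expect nuclear receptor close to the steroid-only level. Your replicate calculation would be aimed at a difference that this schedule doesn't produce, and you might decide that the finding is irreproducible. Don't count on receptor depletion to bridge the hour, as the overnight loss from the cytoplasm is modest and leaves no clear nuclear deficit.

The drop of about 30% occurs when pretreated cells also have IL-1β during the challenge. Giving it only beforehand, or only with the steroid, has no clear effect. Why both are needed is unresolved, and the figure rests on one line.

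Make up the morning DMEM for your pretreated coverslips with 5 ng/mL IL-1β as well as 10 nM dexamethasone. Change the controls at the same time, and expect roughly 70% of their signal.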